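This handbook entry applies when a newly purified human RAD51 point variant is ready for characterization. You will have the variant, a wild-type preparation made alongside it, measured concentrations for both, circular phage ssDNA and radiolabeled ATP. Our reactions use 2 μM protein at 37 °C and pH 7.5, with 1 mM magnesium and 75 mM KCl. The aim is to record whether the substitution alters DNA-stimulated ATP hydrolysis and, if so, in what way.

1. Center the experiment on 6 μM nucleotides, or three times the protomer concentration. Do not add a large surplus to guarantee binding. Wild-type activity declines beyond its optimum, so surplus DNA can make it resemble a variant that is really almost twofold slower. The reason for the decline is unknown.

2. Test both proteins with 0, 2, 4, 6, 8, 12, 20 and 60 μM nucleotides at 1 mM ATP, taking slopes from the linear part of each time course. This step matters most, because only points on both sides of a peak show that you have reached it. Agreement among several high DNA concentrations does not establish full activation.

3. Record the position and height of each peak. A variant that merely binds weakly should benefit from more DNA, so a reduced peak at the wild-type position, without rescue, counts against that explanation. A peak requiring more DNA suggests faulty binding or assembly. In that event, requantify the proteins, since concentration errors also move peaks, then test binding another way and present the entire curves.

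4. Tabulate absolute rates beside fold stimulation, paying attention to the lowest DNA points. Some variants are faster without DNA yet slower at their best, and a ratio blurs those two effects.

5. Fix DNA at the optimum the proteins share, and run triplicates from 5 μM to 1 mM ATP. Fit v = kcat[E][ATP]/(Km + [ATP]) with [E] = 2 μM. Report kcat, Km and kcat/Km, because a single high ATP concentration can miss a severalfold Km change.

6. Assess strand exchange in its own assay, because it can survive reduced hydrolysis.

7. Log the DNA-to-protein ratio, and check it first whenever another lab disagrees. Repeat step 2 after changing buffer or switching to oligonucleotides. Support for this behavior comes from a narrow set of conditions, and others may give a plateau.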